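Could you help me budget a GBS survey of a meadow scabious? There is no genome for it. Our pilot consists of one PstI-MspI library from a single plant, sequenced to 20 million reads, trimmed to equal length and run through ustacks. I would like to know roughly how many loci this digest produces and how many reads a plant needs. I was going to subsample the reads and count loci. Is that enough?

Yes. The hazard with deep, reference-free GBS arises when cstacks combines individuals, where many shared tags can vanish unnoticed. That calls for a second ustacks pass at `-m 1` on labelled consensuses, followed by presence filtering and collapsing at 98% identity. Your pilot contains one plant, so nothing is being combined and your counts never pass through that step.

Proceed as you intended.

1. Draw random subsets of 0.5, 1, 2, 4, 8 and 16 million reads, with a few replicates each.
2. Run ustacks on every subset with unchanged settings, keeping an ordinary minimum depth such as `-m 3`, since these are real reads containing errors.
3. Count loci with about eight reads or more, enough to recognise most heterozygotes.
4. Plot that count against input reads. The plateau estimates usable loci, and the bend indicates an economical read target.
5. Divide the expected usable lane output by that target to obtain plants per lane, leaving a margin for uneven pooling.

One individual cannot reveal how many loci the population shares, so assess that when the survey arrives.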